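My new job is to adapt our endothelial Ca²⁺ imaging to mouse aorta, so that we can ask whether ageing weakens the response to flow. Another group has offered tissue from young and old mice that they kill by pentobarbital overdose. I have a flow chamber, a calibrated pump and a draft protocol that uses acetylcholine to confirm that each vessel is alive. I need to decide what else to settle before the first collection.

How the mice die needs settling first. In rat carotids, Pentoject can nearly eliminate flow responses despite washing, whereas Euthatal, also pentobarbital, preserves them. That evidence comes from one laboratory and is not established for mice or aorta, so I need my own check. Treating both ages alike is no protection, since I could silence both and conclude that age makes no difference.

I will request CO₂ at our approved fill rate, with an approved confirmation of death. If the group must keep its injection, I will note the brand, manufacturer, batch and excipients, and compare that product with CO₂ in a few young mice. Any change of product means checking again.

I will use fresh saline with 5 mM glucose and 2 mM pyruvate, without agonist, starting at the rat setting of 2–2.5 dyn/cm². Shear is 6ηQ/(wh²), with viscosity η in poise, flow Q in cm³/s, and channel width w and fluid gap h in cm. I will score the percentage of cells responding to flow and, separately, to 100 nM acetylcholine. Only the flow result can clear the product, because suppressed tissue can still answer acetylcholine.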